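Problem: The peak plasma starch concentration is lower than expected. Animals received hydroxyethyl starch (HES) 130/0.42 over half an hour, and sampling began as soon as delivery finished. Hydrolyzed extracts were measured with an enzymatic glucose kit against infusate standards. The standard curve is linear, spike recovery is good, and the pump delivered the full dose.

The likely cause is that circulating HES is already more substituted than your standards, leaving less glucose that the kit can detect. Most of this change occurs during infusion, so prompt sampling cannot prevent it, and spikes cannot reveal it.

Reassay sample and standard hydrolysates with o-toluidine, which measures total glucose, and report those concentrations throughout. Anticipate values around 15–30% higher from the peak through four hours, although that range comes from pigs and needs checking in your samples. Verify assay agreement with immediately processed, ice-cold spiked plasma, never with the peak sample.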